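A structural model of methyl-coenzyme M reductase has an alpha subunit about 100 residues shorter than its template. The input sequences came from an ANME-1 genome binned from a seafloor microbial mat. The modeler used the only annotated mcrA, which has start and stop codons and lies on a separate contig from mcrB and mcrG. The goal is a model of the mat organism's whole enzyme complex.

The usual response is to check the start codon and then accept a naturally compact subunit, but this assumes the annotated gene is the operon's own. Certain ANME-1 carry an additional mcrA of about 1.4 kb. The full-length gene may be missing from the protein file because its contig ended partway through it.

To diagnose this, retrieve the bases between mcrG and the contig end and query them against complete ANME-1 McrA with blastx. Try nucleotide alignment if the stretch is tiny. Next, see whether the modeled gene sits inside its contig between XerC/XerD-type integrases. A remnant together with those neighbors points to two loci, especially if both sequences cover the same reference positions. An unsearchably short tail settles nothing.

To fix the model, recover the operon copy with long reads or by PCR and sequencing. Do not splice the remnant onto the short gene, as that could create a chimera. Recovery also tests the diagnosis, which rests only on metagenomic precedents. Whether the shorter protein joins the complex is unknown.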